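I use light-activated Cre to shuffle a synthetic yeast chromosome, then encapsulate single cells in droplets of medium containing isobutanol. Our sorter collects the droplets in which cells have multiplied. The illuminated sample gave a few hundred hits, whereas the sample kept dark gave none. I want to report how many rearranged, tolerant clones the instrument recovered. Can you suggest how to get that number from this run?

Genotype random hits before converting the sorter count. Your dark control cannot measure illuminated cells that escaped recombination yet grew. They could be most hits, though their frequency in droplets is uncertain.

Run PCR across loxPsym sites and sequence several negatives. Multiply your count by p + (1 − p)q, where p is the PCR-positive proportion and q is the rearranged proportion among sequenced negatives. Include sample sizes and uncertainty.

Next time, use a leu2 host with a LEU2 reporter activated by Cre inversion, and omit leucine from the isobutanol droplets. Growth then demands past Cre activity too. Still verify a sample.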